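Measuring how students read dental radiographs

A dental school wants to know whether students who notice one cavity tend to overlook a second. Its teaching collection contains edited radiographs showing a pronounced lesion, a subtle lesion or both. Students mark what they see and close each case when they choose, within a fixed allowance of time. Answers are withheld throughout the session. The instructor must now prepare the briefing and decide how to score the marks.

Brief students that a radiograph may show zero, one or two lesions. Provide a "no findings" button, include some healthy cases, and avoid describing the set as diseased.

This matters because a student assured of disease keeps examining an apparently sound image until something turns up. The assurance is spent once one lesion is marked. It therefore improves scores on single lesions while doing little for pairs, and the gap between them overstates the trouble with second lesions.

Prepare matched cases by replacing each lesion of a pair in turn with normal anatomy, and show the versions in different blocks. For each student, multiply the two single-lesion hit rates and subtract the proportion of paired cases fully detected. Report those components and the briefing too.

The supporting evidence is limited and comes from laboratory searches, so rehearse the session. If single lesions are missed mainly when time expires, revisit the briefing and controls. Retain a guarantee only when modelling work that really provides one, and confine the conclusion to that work.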